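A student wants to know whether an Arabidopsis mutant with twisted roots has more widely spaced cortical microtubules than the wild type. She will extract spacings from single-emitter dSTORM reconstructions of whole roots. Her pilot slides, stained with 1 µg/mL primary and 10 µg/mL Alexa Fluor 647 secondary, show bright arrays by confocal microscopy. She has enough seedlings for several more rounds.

**1. Do the pilot slides show that she is ready to measure spacing?**

No. Confocal brightness does not show that single molecules can be located. The wall limits TIRF, and deeper excitation of so much dye raises background while nearby blinks overlap. Filaments may merge or vanish, inflating the apparent spacing or preventing measurement altogether.

**2. What should she change first?**

She should lower the secondary drastically while holding the primary at 1 µg/mL. From a series of 0.02, 0.04, 0.1 and 0.4 µg/mL, she should pick the best background-inclusive precision compatible with continuous filaments. Around 0.04-0.1 µg/mL is plausible. Excessive dilution also distorts spacing, because patchy filaments get missed.

**3. What must she verify before comparing genotypes?**

Laboratories disagree on how well this dilution works, so she must confirm continuity and resolution in both lines under the same staining. Individual microtubules should look 50-60 nm across, and those roughly 70 nm apart should be distinguishable. She should keep the roots whole, since freeze shattering can break the network she is measuring.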